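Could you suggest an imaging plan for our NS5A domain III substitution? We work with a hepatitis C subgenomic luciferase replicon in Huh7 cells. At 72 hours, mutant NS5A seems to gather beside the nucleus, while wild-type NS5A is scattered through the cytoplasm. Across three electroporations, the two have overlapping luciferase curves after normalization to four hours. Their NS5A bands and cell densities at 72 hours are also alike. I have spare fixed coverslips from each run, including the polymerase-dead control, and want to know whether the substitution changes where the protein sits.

You can compare the mutant directly with wild type on the coverslips you have.

That comparison becomes ambiguous when a mutant replicates poorly, because having less viral RNA and protein can itself change the staining. You would then image unrelated, equally impaired mutants alongside it in the replicon. Your luciferase curves overlap and your NS5A levels agree at the imaging time, so there is no deficit for such controls to match.

1. Stain the wild-type, mutant and polymerase-dead coverslips together for NS5A, NS3 and DNA. NS3 will show whether another replicase component moves too.

2. Set the background threshold with the polymerase-dead sample. Choose confocal settings that avoid saturating the brightest clusters, and keep them fixed.

3. Code the slides and select positive cells at random, so that striking cells are not favored.

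4. Outline each nucleus, detect the NS5A puncta, and calculate each punctum's shortest distance to the outline. Take the median for each cell.

5. Count puncta per cell as a separate readout, since number and position can change independently.

6. Average the cell values for each construct within each electroporation. Report the difference between mutant and wild type, with its uncertainty, using the three electroporations as your replicates.

If the distances are consistently shorter, you can conclude that the substitution shifts NS5A toward the nucleus without a detectable replication defect. You do not need plasmid expression for that claim. It would address the separate question of whether the shift also occurs without replication.

Localization findings for NS5A are mixed across laboratories and may not carry over between systems. Check that the shift appears in each of your runs, and name the replicon, cell line and time point when you report it.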